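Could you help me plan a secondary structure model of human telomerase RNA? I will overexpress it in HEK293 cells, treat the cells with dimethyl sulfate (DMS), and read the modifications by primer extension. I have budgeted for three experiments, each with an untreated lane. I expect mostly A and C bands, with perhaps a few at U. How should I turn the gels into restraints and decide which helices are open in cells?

Build the restraints from A and C only, as a precaution, but keep every U stop that exceeds the untreated lane in all three experiments. In this system, roughly three quarters of such uridines also test positive for pseudouridine, which likely reacts more readily with DMS. Masking them loses that clue, and opening a helix to explain them could give you the wrong model. Results differ between labs, so test your own RNA.

Take cellular RNA that has never seen DMS and incubate it with and without the carbodiimide CMCT under denaturing conditions. Treat an unmodified transcript with CMCT alongside. Precipitate, strip the adducts from ordinary G and U at pH 10.4 for four hours at 37 °C, and extend your primer.

A stop confined to CMCT-treated cellular RNA is a probable pseudouridine. If there is no stop, consider local environment, and if either control shares it, leave the site unassigned. Mark the reactive uridines on your model as possible pseudouridines, and redraw no helix on their account before this mapping.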